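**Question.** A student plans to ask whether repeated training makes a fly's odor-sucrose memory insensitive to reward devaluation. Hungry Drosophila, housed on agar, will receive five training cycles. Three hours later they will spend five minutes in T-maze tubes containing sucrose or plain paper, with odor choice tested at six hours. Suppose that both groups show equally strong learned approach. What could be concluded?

**Model answer.** The design infers resistance from a treatment's failure, without showing that the treatment works in the chosen location. Because the effect of re-encountering a reward can vary with the surroundings, a resistant memory and an ineffective exposure can yield identical scores.

Here the location is the maze, where sucrose does not detectably weaken even an ordinarily trained memory. Equal scores would therefore say nothing about repeated training, and attributing them to habit formation would be unjustified. Sucrose does reduce learned approach in housing vials. The cause of this difference is unknown, and is not simply mismatch with training, since vial-trained flies are also susceptible in vials.

The student should give the five-minute exposure in housing-type vials containing 3 ml of 1% agar and paper coated with dried sucrose. No odor should be added, because a novel odor protects the memory. Flies trained once and flies trained five times should be run together, each with plain-paper controls and at least ten reciprocal replicates per condition. Resistance would be supported only if vial exposure lowered the score after one cycle and had a reliably smaller effect after five.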